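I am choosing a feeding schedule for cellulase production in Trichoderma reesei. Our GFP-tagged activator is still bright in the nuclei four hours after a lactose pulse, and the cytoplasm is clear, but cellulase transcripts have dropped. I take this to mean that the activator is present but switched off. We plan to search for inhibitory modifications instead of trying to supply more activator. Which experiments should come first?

First establish that the activator is still there, because your choice depends on it. Its GFP can withstand proteolysis and apparently stays inside nuclei in this fungus. Destruction of the activator could therefore give both your images and your falling transcripts.

Repeat the pulse, imaging hourly and immediately freezing biomass for protein and RNA. Extract protein cold with protease inhibitors, alongside a stable fusion to reveal handling damage. Run an anti-GFP Western at about 20 µg per lane, retaining everything down to free GFP at 27 kDa. Include untagged and lightly loaded GFP-only controls.

From unsaturated bands, calculate the loading-normalized full-length signal and its share of all GFP-specific signal. If full-length protein falls with the transcripts while fragments build up, investigate turnover and supply first. Cycloheximide, starting around 50 µM, will test whether the band disappears faster than fluorescence. If full-length protein holds steady, including in nuclear fractions, your search for inhibition is justified.

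The images cannot tell you how much has been lost, so postpone both the search and the schedule until you have the blot.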